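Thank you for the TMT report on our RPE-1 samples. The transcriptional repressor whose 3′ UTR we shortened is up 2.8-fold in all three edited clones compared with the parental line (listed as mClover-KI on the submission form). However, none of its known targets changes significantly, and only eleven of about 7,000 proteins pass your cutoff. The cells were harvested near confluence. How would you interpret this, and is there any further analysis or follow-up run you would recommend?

The edit has clearly raised the protein, but I would first check whether that protein is active. Your form lists the parent as mClover-KI. If the tag is on this repressor, it may impair function, and you would have 2.8-fold more of a weak repressor. Please check nuclear localization, then knock it down in both the parent and untagged RPE-1 and measure three or four targets by RT-qPCR. Derepression only in untagged cells would implicate the tag, and I would then repeat the UTR edit in that background.

The next possibility is confluence. RPE-1 cells become contact inhibited, so targets linked to proliferation may already be off. Repeating the qPCR on parent and clones at 40 to 60% confluence would test this. If the fusion works and density makes no difference, normal repressor levels may already be saturating, or a corepressor may be limiting.

In the existing data, I would test the known targets as a set, since TMT compresses ratios and small coordinated shifts can miss the cutoff. I would also check how many targets were quantified, and whether the eleven hits agree across clones.

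I would hold off on another TMT run. Once the qPCR identifies a responsive condition, RNA-seq would be more informative, ideally including unedited clones to control for clonal variation.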